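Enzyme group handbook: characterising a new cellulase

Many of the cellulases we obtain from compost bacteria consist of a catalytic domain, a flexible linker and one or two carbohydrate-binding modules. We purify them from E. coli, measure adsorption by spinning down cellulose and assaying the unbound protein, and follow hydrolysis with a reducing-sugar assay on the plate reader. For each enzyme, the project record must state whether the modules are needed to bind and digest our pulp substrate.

1. Make the first variant by removing every binding module at its predicted fold boundary. Substituting conserved tryptophans leaves an altered module attached, where it might misfold or hinder an otherwise competent enzyme.
2. Leave the full linker on. It can contact the substrate, so a bare catalytic domain confuses loss of the linker with loss of the modules.
3. Measure adsorption and sugar release at equal molar enzyme concentrations, with wild type and a no-enzyme blank. Binding and catalysis can change independently.
4. Record the modules as unnecessary for whichever function survives, at that pulp loading. A failed point mutant does not overturn this, because the enzyme has worked without them.
5. If a function is lost, move the boundary and test hydrolysis of a soluble substrate before recording a requirement. A poor cut can harm the catalytic fold.
6. Only then substitute exposed contact residues, which tells you how the modules recognise cellulose.

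Support for this order is thin and comes from ligase assays in cells. Check it here by assaying both kinds of variant together.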